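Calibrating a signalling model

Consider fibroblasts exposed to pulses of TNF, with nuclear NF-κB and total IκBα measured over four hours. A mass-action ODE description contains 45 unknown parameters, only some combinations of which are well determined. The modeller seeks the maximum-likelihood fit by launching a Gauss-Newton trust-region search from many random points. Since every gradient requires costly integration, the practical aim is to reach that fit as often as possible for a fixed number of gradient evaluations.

A sound default is to minimize the local quadratic over a plane. Given gradient g and approximate Hessian B, write the step as s = αg + βB⁺g, where B⁺ is the pseudoinverse. Choose α and β to minimize gᵀs + ½sᵀBs within the trust radius.

Exact minimization in the full space, however cheap, generally returns fewer successes per gradient evaluation. The probable explanation is that extra freedom gives errors in B more influence.

The advantage does not appear everywhere. Confirm it by giving both solvers common starts and comparing, per gradient evaluation, how many finish within two log-likelihood units of the best fit found.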